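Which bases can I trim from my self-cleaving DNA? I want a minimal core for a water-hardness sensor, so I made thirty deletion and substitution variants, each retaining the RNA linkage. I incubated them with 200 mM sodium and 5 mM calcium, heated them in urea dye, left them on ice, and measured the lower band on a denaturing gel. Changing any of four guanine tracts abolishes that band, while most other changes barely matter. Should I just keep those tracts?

Hold off on trimming, because your map may describe what the strand needs to run fast. With salt in the dye, guanine-rich DNA can refold within minutes after heating and reach the product position uncut. Disrupting the tracts would abolish that band too. You could end up minimizing a structure that never releases a fragment for your sensor to detect.

Real catalysts can also need guanine tracts, and the frequency of such mimics is unknown, so test the parent. Replace its ribonucleotide with DNA and repeat your original handling. If the band persists, that band is not RNA cleavage. Also recover the parent's lower band, heat it without salt, and rerun it promptly with markers to see whether it reverts to full length.

If the parent really cuts, remeasure all thirty variants. Add EDTA at double the calcium concentration, ethanol-precipitate, wash in 70% ethanol, and dissolve in 7 M urea with EDTA but no added salt. Load straight after five minutes at 90 °C, skipping the ice. Choose deletions from those values, and confirm that the final construct yields both fragments.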